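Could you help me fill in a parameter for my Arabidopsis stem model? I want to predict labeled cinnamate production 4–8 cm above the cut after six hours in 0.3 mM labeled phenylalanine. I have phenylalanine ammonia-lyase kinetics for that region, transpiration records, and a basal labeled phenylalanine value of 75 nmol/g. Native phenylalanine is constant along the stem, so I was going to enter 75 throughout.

Enter about 3 nmol/g, which is your basal value divided by 25. Despite uniform native pools, free label falls roughly 20–30 times beyond the bottom 2 cm, probably because lignifying tissue there intercepts it. Using 75 would badly inflate predicted labeled cinnamate production.

Avoid deriving the input from transpiration minus normal consumption, as feeding apparently raises consumption and much of the label goes untraced.

Run the model across 2.5–4 nmol/g, retaining unlabeled phenylalanine as a competing substrate. Support for this range is thin, so confirm it with a rinsed 4–8 cm sample.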